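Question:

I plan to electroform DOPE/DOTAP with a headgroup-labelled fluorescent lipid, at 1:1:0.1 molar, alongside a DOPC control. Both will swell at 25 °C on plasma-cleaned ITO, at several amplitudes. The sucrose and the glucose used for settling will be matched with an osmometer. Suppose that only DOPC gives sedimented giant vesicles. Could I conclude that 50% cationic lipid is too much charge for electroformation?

Best answer:

People will suggest osmotic bursting on transfer, but your matched sugars rule that out.

The difficulty is that your samples differ in several ways, and you are treating one difference, the label, as though it could do nothing. Whenever a material lies near a structural transition, a small addition can carry it across. The resulting failure then gets blamed on a more conspicuous property.

Charge is the conspicuous property here. Yet DOPE/DOTAP on its own is lamellar over a wide temperature range, whereas with about 5 mol% aromatic dye it can develop bridges between bilayers by 20 °C. Headgroup labels promote these more than chain labels do. The bridges probably hold the film together when it ought to swell. Your supposed result is just what to expect at 25 °C, and you would be rejecting a composition that can make giant vesicles with all its charge intact.

So no, that conclusion wouldn't follow. This labelled mixture needs cooling, which neither plasma nor voltage replaces. Choose the temperature to keep all three components together in a lamellar state, since melted chains alone are not enough. Swell for three hours at 3 ± 1 °C, measured at the chamber, and repeat your amplitude series upward from the DOPC setting. Transfer onto avidin-coated glass in your matched glucose and count settled vesicles after 30 minutes at 20 °C. To test the effect of temperature itself, include a 25 °C chamber with the same lipids and field.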